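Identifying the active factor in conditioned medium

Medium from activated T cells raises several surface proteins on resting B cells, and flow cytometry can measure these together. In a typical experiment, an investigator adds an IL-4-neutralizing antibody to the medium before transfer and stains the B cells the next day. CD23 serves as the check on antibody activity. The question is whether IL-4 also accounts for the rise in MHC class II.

Neutralization leaves some cytokine free, and proteins controlled by one receptor may need very different amounts for maximal expression. A steep fall in CD23 therefore cannot establish that too little IL-4 remains to sustain class II. Their relative sensitivity must be measured in the cells being used.

Begin by staining for both proteins across serial dilutions of recombinant IL-4, continuing until class II fluorescence matches that of untreated cells. Select a dose that gives maximal class II and at least equals the IL-4 content of the medium. Against this dose, increase the antibody until class II itself approaches baseline with viability preserved. This titration sets the working concentration.

The final experiment compares fresh medium, conditioned medium and recombinant IL-4, each with neutralizing or isotype antibody. If the antibody abolishes the class II response to recombinant IL-4 but spares the response to conditioned medium, IL-4 is probably unnecessary under those conditions. If both responses persist, neutralization was inadequate for this readout, however far CD23 fell, and IL-4 remains a candidate.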